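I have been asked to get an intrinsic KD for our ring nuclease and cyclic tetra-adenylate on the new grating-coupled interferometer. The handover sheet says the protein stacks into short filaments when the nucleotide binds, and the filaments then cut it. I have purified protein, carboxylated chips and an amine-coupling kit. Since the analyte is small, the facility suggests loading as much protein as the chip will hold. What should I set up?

I should lower the loading stepwise until the native ligand's KD plateaus, then check that value against a non-cleavable analogue. Just as in SPR, crowded protomers can assemble and cut the ligand, and departing products get fitted as dissociation. A full chip could therefore make binding look tens of times weaker, with no evident gain from stacking. That size rests on one protein, so I will run both ligands at every loading. If the native KD falls while the analogue's holds steady, turnover is indicated, and I will report the low-density plateau.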